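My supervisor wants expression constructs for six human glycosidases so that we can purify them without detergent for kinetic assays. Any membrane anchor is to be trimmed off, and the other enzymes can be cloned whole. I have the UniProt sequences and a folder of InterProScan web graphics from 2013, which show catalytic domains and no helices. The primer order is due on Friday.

The natural move is to clone all six whole, but I could end up with enzymes stuck in membranes. These are exact UniProt sequences, for which the service then could silently omit helices, reportedly because of licensing. Changing one residue restored the predictions, so these blanks tell me nothing about solubility. I will run TMHMM and SignalP directly on the complete, unaltered sequences, separate signal peptides from anchors, and set the construct boundaries from those results. The old domain coordinates remain useful, but the primers must wait for the new predictions.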